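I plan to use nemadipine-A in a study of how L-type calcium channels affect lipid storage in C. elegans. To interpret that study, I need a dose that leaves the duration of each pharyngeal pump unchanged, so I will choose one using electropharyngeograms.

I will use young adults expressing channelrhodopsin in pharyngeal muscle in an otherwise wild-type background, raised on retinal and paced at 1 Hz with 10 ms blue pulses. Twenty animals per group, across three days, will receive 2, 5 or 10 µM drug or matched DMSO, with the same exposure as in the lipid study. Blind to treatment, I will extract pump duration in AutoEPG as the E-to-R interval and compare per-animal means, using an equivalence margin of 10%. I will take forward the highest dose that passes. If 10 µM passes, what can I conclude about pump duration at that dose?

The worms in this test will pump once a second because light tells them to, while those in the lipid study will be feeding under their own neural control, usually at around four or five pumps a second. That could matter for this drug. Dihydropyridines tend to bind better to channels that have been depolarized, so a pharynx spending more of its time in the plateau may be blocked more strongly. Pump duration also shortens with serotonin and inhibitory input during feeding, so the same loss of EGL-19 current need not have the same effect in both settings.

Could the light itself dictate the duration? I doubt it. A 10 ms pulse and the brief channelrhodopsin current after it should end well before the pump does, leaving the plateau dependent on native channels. Holding the rate fixed also keeps rate changes from masquerading as duration changes, so I will keep the pacing and state that my result applies at 1 Hz. What concerns me more is where the clock stops. When R appears, the corpus is repolarizing, but the terminal bulb has yet to relax. Its repolarization produces the later, smaller r spike. If nemadipine-A prolonged only that part, the pumps would last longer while AutoEPG reported no change.

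Whether it does so here needs checking directly, since findings differ between laboratories. I will score E-to-r by hand, blind to treatment, searching right up to the next pump so that delayed spikes are not lost. If too few traces show a clear r, I will film the grinder and time its movement from onset to maximal displacement.

Passing on E-to-R alone would establish equivalent corpus timing and leave whole pump duration unresolved. I will use 10 µM in the lipid study only if the full contraction also stays within my 10% margin.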